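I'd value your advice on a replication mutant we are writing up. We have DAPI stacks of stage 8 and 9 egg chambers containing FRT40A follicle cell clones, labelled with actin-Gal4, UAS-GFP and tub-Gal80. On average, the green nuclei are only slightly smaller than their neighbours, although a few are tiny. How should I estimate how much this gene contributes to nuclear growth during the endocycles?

Cells turn green when recombination removes Gal80, but from stage 6 they may also do so without recombination, probably because Gal4 exceeds repression. Such cells would dilute a severe growth defect. This leak remains unquantified, so look for it in equivalent females without FLP.

Scoring before stage 6 would miss the endocycles, so identify mutants by absent ubiquitin-driven nuclear RFP and remeasure. Rough handling can also blank out markers and stains in normal-looking cells. Dissect delicately, fix before any pipetting, confirm twin spots and discard patches with condensed DNA and diffuse nuclear signals.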